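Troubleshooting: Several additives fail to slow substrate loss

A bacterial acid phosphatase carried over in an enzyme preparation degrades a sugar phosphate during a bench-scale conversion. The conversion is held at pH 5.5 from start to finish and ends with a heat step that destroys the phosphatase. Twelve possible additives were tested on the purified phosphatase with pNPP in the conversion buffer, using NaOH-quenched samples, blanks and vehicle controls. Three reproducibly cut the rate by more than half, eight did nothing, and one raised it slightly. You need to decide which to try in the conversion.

Assessment: An acidic screen can discard useful inhibitors when the compounds might later be used at another pH, as in crystallisation or a general search for ligands. A compound can be inactive or stimulatory in acid and still inhibit at pH 8, so such searches need both conditions.

Here, the phosphatase is only ever active at pH 5.5, and the assay was run in that very buffer. Inhibition at pH 8 would protect none of your product. The existing screen answers the question, and an alkaline screen is unnecessary.

Action: Take the three inhibitors forward and set aside the other nine, including the stimulator. Run a dose series for each at pH 5.5, confirming that the time courses are linear. Express each blank-corrected rate as a fraction of the vehicle rate. Then try the best concentrations in a small conversion, because pNPP is an artificial substrate and your sugar phosphate may compete with the inhibitor differently. Check that the desired reaction still proceeds, and record the rejected additives as not inhibiting at pH 5.5.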